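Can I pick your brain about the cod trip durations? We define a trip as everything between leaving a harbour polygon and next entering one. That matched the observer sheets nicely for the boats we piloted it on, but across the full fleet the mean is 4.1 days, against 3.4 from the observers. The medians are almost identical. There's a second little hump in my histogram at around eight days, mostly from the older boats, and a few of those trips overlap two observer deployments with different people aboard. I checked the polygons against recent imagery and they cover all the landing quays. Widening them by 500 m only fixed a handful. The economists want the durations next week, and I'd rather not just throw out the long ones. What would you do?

Those are almost certainly two trips joined by a missed port call. Older units probably fall silent before reaching your polygons or report too rarely to catch a quick landing.

1. Plot ten long trips, including those with two observers, and look midway for a gap or an approach to port.
2. Split wherever a landing record or observer changeover falls inside a trip. Without those, split at gaps where the boat was heading in and reappears heading out with time to stop. Spare time is gap − (d1 + d2)/v, using distances to port before and after the gap and steaming speed. Tune the threshold per port against known trips.
3. Estimate arrival and departure from distance to the dock and steaming speed. Cutting midway through the gap counts harbour time as sea time.
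4. Compare with observers on matched trips, allowing about two reporting intervals of error. The hump should largely disappear.

If there are no gaps, look for stops at unmapped landing places. Give the economists the corrected durations, with unresolved trips flagged and means with and without them.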